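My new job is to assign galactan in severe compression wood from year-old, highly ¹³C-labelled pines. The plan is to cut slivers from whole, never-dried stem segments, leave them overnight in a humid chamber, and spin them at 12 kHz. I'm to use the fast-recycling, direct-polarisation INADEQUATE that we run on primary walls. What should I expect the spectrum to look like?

I'd be borrowing a method because the molecule has the same name, although the method's success depends on its physical state. Chains with room to move give narrow lines and recover quickly between scans. Confine the same chains in a mixture of conformations and both advantages go.

Our primary walls give galactan that room. Compression wood restrains it and leaves it disordered, even when it has never dried. So I should expect a few broad patches merging with cellulose, which I could easily misread as a shortage of galactan. The humid chamber sounds as though it should loosen things, but the limited evidence suggests that extra water does little for resolution in this wood.

I'll propose cross-polarisation proton-driven spin diffusion, which suits rigid material and needs only one distinctive carbon per residue. I'll use 1 ms ramped contact, a 2 s recycle delay and 30 ms mixing. The far side of each segment will provide galactan-poor opposite wood, to be recorded and processed identically. Then I'll take compression-minus-opposite slices at galactose C4: 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Scaling starts from cellulose at 89 ppm, and any peak that wanders when I adjust it gets discarded. The backbone difference should still be broad, with C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm.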